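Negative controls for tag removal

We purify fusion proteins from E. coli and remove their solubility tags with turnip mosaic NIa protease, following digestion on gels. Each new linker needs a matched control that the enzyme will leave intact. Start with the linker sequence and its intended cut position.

1. Replace the glutamine before the cut (P1) with alanine on paper, then shift the cut up to two residues each way. The substitution may create another site.
2. Flag valine four residues before any shifted cut when alanine, serine, glycine or threonine follows that cut. An original P5 valine plus your new alanine probably permits cleavage one residue upstream.
3. If that register fits, make both P2 and P1 alanine, then rescan.
4. Confirm that digestion yields no fragments, because this remedy rests on one plant protein.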